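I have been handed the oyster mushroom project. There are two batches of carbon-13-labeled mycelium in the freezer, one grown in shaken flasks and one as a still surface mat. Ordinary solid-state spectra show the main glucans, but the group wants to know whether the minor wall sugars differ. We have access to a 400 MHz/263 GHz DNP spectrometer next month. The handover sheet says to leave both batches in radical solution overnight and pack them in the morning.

A wall signal is enhanced only if polarization can reach it from a radical nearby. Fungal walls are densely packed and partly hydrophobic, which is probably why mycelium that is merely mixed with radical can show no gain at all. An overnight soak does not solve that, and neither does using a different magnet. I need to grind both batches in the solution. If grinding buys a factor of about 30, skipping it costs about 900 in averaging time, and I would never see the minor sugars.

1. I will make fresh 10 mM AMUPol in d8-glycerol/D2O/H2O, 60:30:10 by volume.
2. For each batch, I will put about 5 mg of washed, moist mycelium in a small mortar with 50 µL of solution.
3. I will grind thoroughly for 10–15 minutes, using a timer so that I do not stop when it merely looks mixed. These cells were never dialyzed and might reduce the radical, so I will wash them well and keep the mortar cold.
4. I will pack about 3 mg of wet paste into a 3.2 mm sapphire rotor and cool it to about 100 K.
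5. I will record carbon cross-polarization spectra that differ only in whether the microwaves are on, then take ε = I(on)/I(off) for the anomeric peaks at 99–105 ppm. Glycerol cannot tell me whether the wall is polarized.
6. I will measure the buildup time on those same peaks.

The usual guide of ε near 30 and a buildup of 3–5 seconds belongs to 600 MHz and rests on a single fungus, so my values may differ. Weak wall enhancement with slow buildup or strong solvent enhancement means I regrind. If nothing is enhanced, I check the radical and microwaves.

I will also repeat the ordinary spectra after grinding, so that I do not mistake damage for a growth effect. The long runs go on the calendar only when both rotors pass.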